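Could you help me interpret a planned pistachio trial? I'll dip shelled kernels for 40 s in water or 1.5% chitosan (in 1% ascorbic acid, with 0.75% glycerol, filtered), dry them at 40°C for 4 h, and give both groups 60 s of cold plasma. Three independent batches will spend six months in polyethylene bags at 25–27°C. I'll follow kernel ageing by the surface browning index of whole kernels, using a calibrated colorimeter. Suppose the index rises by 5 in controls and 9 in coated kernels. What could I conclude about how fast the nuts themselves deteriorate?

My first question is what the colorimeter actually sees. On a control kernel it sees the nut, but on a coated kernel it sees the nut through a film of chitosan, ascorbic acid and glycerol. The comparison only measures ageing if that film keeps its colour.

I doubt that it will. Ascorbic acid oxidises to dehydroascorbic acid and other reactive carbonyls, which form brown products with amino groups, and chitosan supplies those in abundance. Drying concentrates the reactants, glycerol keeps them mobile, and plasma oxidants could start the process. Six months at 25–27°C in oxygen-permeable polyethylene then gives it plenty of time. The water-dipped controls have no such layer, and subtracting the initial reading won't remove colour that develops during storage.

Could a thin film really account for four index units? I can't calculate that without knowing how much coating is retained, but ascorbic acid makes up roughly 30% of its non-water ingredients, and the pigment would sit exactly where the instrument looks. A modest yellow-brown tint could plausibly explain the whole gap. It could even exceed the gap and conceal some protection of the nut, especially since surface colour is only an indirect guide to rancidity.

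So I would conclude that the coated kernels browned more at the surface, which matters for their appearance, but not that the nuts deteriorated faster. My likeliest explanation is that the coating itself browned, leaving the kernels' ageing rate undetermined. I would put the same coating on an inert pale support at a similar loading, then dry, plasma-treat and store it alongside the nuts. To judge the kernels themselves, I would follow peroxide value in the extracted oil and headspace hexanal, and perhaps the colour of freshly cut interiors.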